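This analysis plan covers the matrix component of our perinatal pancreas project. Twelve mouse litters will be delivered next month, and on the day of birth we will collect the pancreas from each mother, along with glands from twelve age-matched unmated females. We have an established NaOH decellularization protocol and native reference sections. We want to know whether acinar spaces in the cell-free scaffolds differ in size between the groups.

Choice of preparation. Pancreas taken from embryos or newborns can lose its shape on decellularization and needs a short EDC crosslink while still intact. Although our collection falls on the day of birth, every gland comes from an adult female. The weakness of immature matrix is therefore absent, and we will use the established protocol unchanged.

1. We will code the animals so that processing and measurement are blind, and include both groups in every batch.
2. We will weigh each fresh pancreas and reserve a piece from the same region as its native reference.
3. The remaining tissue will be defatted in acetone for the protocol's usual time, with agitation, and rinsed thoroughly in ultrapure water.
4. We will agitate it in NaOH at the usual concentration just until it is transparent, record that time, and rinse again.
5. Residual DNA will be digested with DNase I at 37°C, followed by a rinse and the standard washes in PBS with antibiotics.
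6. We will examine sections for remaining nuclei and cytoplasm. Incompletely cleared or torn specimens will be excluded before decoding, and exclusions will be reported by group.
7. Scaffolds and native pieces will be stained for laminin and collagen IV and imaged with identical settings. This provides the routine check that the scaffolds reflect their source tissue.
8. We will measure the cross-sectional area of acinar spaces in systematically sampled fields and calculate one median per animal, since fields from one gland are not independent.
9. We will compare those values using a linear model with group and batch as terms, and report the group difference with its 95% confidence interval.

Interpretation. A difference that also appears in the native pieces will be read as a difference in tissue architecture between new mothers and unmated females.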